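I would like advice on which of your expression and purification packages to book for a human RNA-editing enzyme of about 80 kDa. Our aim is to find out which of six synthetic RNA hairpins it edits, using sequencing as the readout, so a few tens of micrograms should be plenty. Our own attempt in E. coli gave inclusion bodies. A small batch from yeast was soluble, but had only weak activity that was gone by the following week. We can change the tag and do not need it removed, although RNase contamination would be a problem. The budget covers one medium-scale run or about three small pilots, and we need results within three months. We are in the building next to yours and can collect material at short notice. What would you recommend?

I would book three small pilots, since one could supply all you need.

1. Start with transient HEK293 expression and a Twin-Strep tag, the best bet for active human enzyme.
2. Run baculovirus in insect cells alongside it, allowing about six weeks, as yields are often higher.
3. Reserve the third for a fresh batch of the winner, or for moving the tag if both disappoint.

Ask for a high-salt wash, heparin polishing and an RNase check. If it is an ADAR, it needs inositol hexakisphosphate to fold, which both hosts supply and E. coli lacks.

Have all six hairpins and a known substrate ready, collect on purification day and assay immediately with RNase inhibitor. Fragile enzymes occasionally lose activity on elution, so as a precaution ask for some washed, uneluted beads to assay alongside. If only the beads work, screen your hairpins directly on fresh ones. Include a mock purification to exclude host editing, and snap-freeze the remaining soluble enzyme in single-use aliquots with 20% glycerol.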